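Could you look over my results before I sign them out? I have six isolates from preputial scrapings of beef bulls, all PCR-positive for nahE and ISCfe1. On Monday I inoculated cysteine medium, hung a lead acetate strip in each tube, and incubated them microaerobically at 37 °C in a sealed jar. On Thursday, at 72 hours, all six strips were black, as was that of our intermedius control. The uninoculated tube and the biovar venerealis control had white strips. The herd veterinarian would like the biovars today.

You can report all six today as *Campylobacter fetus* subsp. *venerealis* biovar intermedius.

The 72-hour reading causes trouble when an isolate's strip is still white. About a fifth of intermedius isolates have not produced detectable H₂S by then, so a white strip needs another reading at five days, followed by L-cysteine transporter PCR if it stays white. All six of your isolates have already blackened their strips, however. Blackening at either time counts as positive, so two more days could not change your answer.

The other explanations for a black strip are also covered. Subspecies *fetus* usually makes H₂S, and *C. hyointestinalis* can carry ISCfe1, but finding nahE and ISCfe1 together establishes your subspecies. The white strip in the uninoculated tube argues against contaminated medium, and both known strains behaved properly.

Sign the results out in the usual way, stating that H₂S was detected by lead acetate strip over cysteine medium at 72 hours. Tell the veterinarian that this biovar, like the other, causes bovine genital campylobacteriosis.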